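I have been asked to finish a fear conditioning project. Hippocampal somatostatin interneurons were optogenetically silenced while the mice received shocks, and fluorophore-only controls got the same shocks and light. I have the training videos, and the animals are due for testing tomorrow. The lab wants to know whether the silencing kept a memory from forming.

Low laser-off freezing won't settle this, because a memory might emerge only when those cells are silenced again. Alongside natural recall, I'll run two minutes off, three on at training settings, and two off, without shocks, in both novel and training contexts, counterbalancing all test orders. Somatostatin silencing can evoke freezing somewhere new, whereas other manipulations may need the original chamber. A reversible rise, absent in fluorophore controls and opsin mice shocked without light, would reveal stored fear. Results vary between labs, so I must check our mice before suggesting impaired formation.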